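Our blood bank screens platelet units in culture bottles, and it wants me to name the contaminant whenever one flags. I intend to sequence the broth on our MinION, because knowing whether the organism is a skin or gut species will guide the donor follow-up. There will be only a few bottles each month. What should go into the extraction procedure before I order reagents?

Since this is a human product, my reflex is to buy a host-depletion kit. The nearest guide I have, the positive blood culture, argues against it. Its DNA is generally mostly microbial, leaving room for only about 60% more microbial data however good the depletion. With that broth, one laboratory or more gets nothing but impure DNA and unusable runs from MolYsis and QIAamp DNA Microbiome.

Platelets have no nuclei, so I might see even less human DNA, but they carry mitochondrial DNA and some white cells remain. I need to measure the share in our bottles, and see that the extracts sequence well.

For the first several positives, I will take 1–1.5 mL of untreated broth through the QIAamp BiOstic Bacteremia kit. An A260/230 below 2.2 or an A260/280 below 1.8 will prompt a 1.8× AMPure XP cleanup. After sequencing, NoHuman will remove the donor's reads, and I will count the bases left. Depletion would deserve a trial only if human bases dominate and coverage is inadequate. For now, I am ordering BiOstic and beads.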